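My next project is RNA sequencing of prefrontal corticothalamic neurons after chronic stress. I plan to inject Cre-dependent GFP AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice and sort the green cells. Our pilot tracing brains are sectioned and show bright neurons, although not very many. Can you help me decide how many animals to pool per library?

Pooling can wait until you know what you would be sorting, because additional mice could simply give you more of the wrong cell type.

Prefrontal Ntsr1-Cre labeling is inconsistent from lab to lab. A line listed as GN209 yields mainly the layer 6 corticothalamic neurons you want, mixed with some layer 5 cells. GN220 can instead yield a small layer 5a population that projects densely to nucleus accumbens, without any layer 6 cells. Ask your colony manager which you have, but inspect the pilots either way, since founder line has not been tested as the cause.

Immunostain GFP and counterstain for FoxP2, calbindin and Ctip2. Count green cells in the FoxP2-rich layer 6 and in layer 5a, between the other two bands. Then image both mediodorsal thalamus and accumbens. With few labeled cells, absent thalamic axons prove little, so confirm by retrograde tracing from thalamus.

If corticothalamic cells dominate, divide the cells required per library by your sorted yield per mouse. Otherwise, consider FoxP2-Cre and validate it too, because it includes some layer 5 cells and also labels axons in the ventral tegmental area.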